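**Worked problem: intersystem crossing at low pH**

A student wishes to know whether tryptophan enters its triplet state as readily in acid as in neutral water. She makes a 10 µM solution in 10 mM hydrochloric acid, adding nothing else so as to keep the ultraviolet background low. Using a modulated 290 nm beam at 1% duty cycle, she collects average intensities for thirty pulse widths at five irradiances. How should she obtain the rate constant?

The telling detail is that the acid contains no buffer. Excitation is thought to lower the carboxyl pKa from about 2.5 to about 1, turning weakly emitting cations into brighter zwitterions. When protons exchange slowly, the resulting gain in fluorescence unfolds over 0.5–10 µs. The triplet relaxes at 1–3 µs, inside that window, so she could wrongly conclude that acid suppresses it.

She should therefore measure again with 40 mM HEPES, readjusted to pH 2. Its apparent job is to shuttle protons, which it does even where it is not normally used to hold pH. A concentration series from zero to 40 mM, under her brightest beam, should show the gain disappearing and the shape becoming stable.

The new curves are fitted globally with a triplet, a radical and a slower dark state. Below saturation, triplet build-up is b = σΦ·τ·kisc, where σΦ is the excitation rate, τ the fluorescence lifetime and kisc the constant she seeks. For decay rate kt, the relaxation rate is b + kt and the amplitude is b/(b + kt). She must use τ for pH 2, since the neutral value understates kisc up to threefold.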